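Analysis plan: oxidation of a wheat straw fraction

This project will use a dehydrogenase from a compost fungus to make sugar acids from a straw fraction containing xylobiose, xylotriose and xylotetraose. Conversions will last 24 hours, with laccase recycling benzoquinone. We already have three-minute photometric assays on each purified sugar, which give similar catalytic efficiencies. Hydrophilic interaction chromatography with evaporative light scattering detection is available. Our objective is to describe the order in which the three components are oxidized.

Efficiencies measured briefly on isolated sugars can understate a dehydrogenase's preference for longer chains when the sugars are present together. Our primary analysis will therefore use mixed reactions under process conditions.

We will run an equimolar blend and each sugar alone in triplicate, holding both enzymes constant per reducing end. Samples will be taken at 1, 3, 7 and 24 hours, with times adjusted after a pilot to capture partial conversion. Every sugar and acid will have its own quadratic calibration curve.

For each chain length, we will first confirm that sugar plus acid remains constant, since hydrolysis could imitate preferential oxidation. Conversion will be f = acid/(acid + sugar). The primary outcome will be ln(1 − fA)/ln(1 − fB), where A is a longer sugar and B is xylobiose. Time points at which either is exhausted will be excluded.

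We will compare this outcome with the corresponding kcat/KM ratio, carrying the uncertainty of both. Drift over time will prompt reactions with added acids. Evidence for an extra long-chain preference is limited, so we will assume neither its direction nor its size.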